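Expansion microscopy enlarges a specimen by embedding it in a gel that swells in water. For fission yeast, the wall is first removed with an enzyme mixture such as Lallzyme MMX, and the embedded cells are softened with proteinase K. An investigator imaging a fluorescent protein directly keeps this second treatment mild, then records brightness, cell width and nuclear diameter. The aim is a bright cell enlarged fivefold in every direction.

Both digestions count toward homogenization. Lallzyme contains weak protease activity that appears necessary when proteinase K is limited to 3 U/ml of measured activity. Adding PMSF to protect the tag can therefore leave cells unexpanded or distorted. Digest the wall without inhibitors, and preserve fluorescence by withholding detergent beforehand and adding 0.05% fresh glutathione during gelation. Expect to retain about half the signal of mScarlet-I. Because the inhibitor effect rests on limited evidence, verify that cells and nuclei both enlarge fivefold whenever wall digestion changes.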